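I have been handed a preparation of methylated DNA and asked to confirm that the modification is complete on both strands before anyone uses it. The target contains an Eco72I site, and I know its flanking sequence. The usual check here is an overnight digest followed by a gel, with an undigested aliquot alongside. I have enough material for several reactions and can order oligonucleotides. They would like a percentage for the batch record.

I should measure how much hemimethylated DNA my digest cuts before turning any band into a percentage. At 1.8 units of Eco72I per pmol for 16 hours at 37 °C, I expect very roughly half to be cut, whichever strand is methylated. A methyl group next to the cleaved bond does not ensure protection, and a modest enzyme excess on paper does not either. Since the remainder survives, simply reporting the intact fraction could overstate complete methylation.

1. I will anneal four synthetic duplexes with my target's flanks: unmethylated, top-methylated, bottom-methylated and fully methylated. Any additional flanking context needs its own set.

2. Starting from the dose and time above, I will find conditions that cut all the unmethylated control and spare the fully methylated one. If there are several sites, I will match units per site.

3. I will measure h, the cut fraction of the hemimethylated controls, on 20% polyacrylamide with 8 M urea. Nicked strands score as cut there, so I also need a native gel if I score the batch by double-strand breaks.

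4. I will digest the batch under matching conditions. For one site, its cut fraction is approximately C = N + hH, where N is the unmethylated fraction and H is the hemimethylated fraction. Incomplete methylation lies between C and C/h. If C were 0.04 and h were 0.5, I would record 4% to 8% incomplete.

5. I will cross-check with MspJI, which should cut the batch and spare the unmethylated control. That confirms methylation, although it cannot alone prove that both strands carry it.

The record will give a range based on my own h. The figure of one half rests on little evidence, and it is not a relative rate, because unmethylated DNA has already finished reacting by that point. A different dose, time, substrate or enzyme means calibrating again.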